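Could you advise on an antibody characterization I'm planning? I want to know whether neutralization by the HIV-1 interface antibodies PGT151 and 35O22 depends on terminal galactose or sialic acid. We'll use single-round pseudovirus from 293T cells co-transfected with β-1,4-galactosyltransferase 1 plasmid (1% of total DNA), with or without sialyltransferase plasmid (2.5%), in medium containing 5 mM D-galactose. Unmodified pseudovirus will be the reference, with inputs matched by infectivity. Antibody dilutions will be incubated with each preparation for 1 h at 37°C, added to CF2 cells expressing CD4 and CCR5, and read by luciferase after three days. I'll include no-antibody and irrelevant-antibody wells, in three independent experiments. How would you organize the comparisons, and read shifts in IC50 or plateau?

I first ask what this glycoengineering assumes. Adding galactosyltransferase works straightforwardly on proteins such as IgG, whose glycans are mostly already complex and merely lack terminal galactose. Env is different, because its crowded glycans are processed slowly and often incompletely. Excess β-1,4-galactosyltransferase can cap the first GlcNAc arm early, obstructing mannosidase II and further branching, and so trap glycans as hybrids. Even 1% plasmid is overexpression, so I cannot assume that only the termini change.

That matters directly here. PGT151 binds branched complex glycans on gp41, so losing branches could weaken neutralization despite added galactose. 35O22 favours mannose-rich glycans, particularly around N88, and could be unaffected or improve because mannoses are retained. Sialyltransferase would cap the hybrids without restoring their branches. Matching infectivity would not reveal any of this.

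I would compare galactosyltransferase with unmodified virus, then both enzymes with galactosyltransferase alone, adding sialyltransferase-only and galactose-medium-only arms. I would fit IC50 and plateau separately. An IC50 shift suggests altered apparent affinity or access, while a lower plateau suggests a resistant glycoform subpopulation.

My expectation is weaker or less complete PGT151 neutralization with galactosyltransferase, but I would not read that as galactose inhibiting binding, or any 35O22 gain as galactose dependence. I would check virion gp41 and gp120 for increased Endo H sensitivity, ideally with glycopeptide mass spectrometry. To test the terminal sugars themselves, I would split one unmodified preparation into mock, neuraminidase, and neuraminidase plus β-1,4-galactosidase treatments, confirming removal with lectins. Shifts there would reflect terminal sugars on unchanged branches.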